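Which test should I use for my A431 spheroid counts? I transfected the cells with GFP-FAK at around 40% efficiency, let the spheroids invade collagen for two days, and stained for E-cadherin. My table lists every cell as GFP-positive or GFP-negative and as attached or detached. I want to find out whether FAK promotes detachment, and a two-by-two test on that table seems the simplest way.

**Accepted answer:** That test could give you the answer backward. If FAK-expressing cells prompt their negative neighbors to leave, FAK will look protective even while total detachment rises.

Grow separate GFP-only spheroids of matching size and transfection efficiency. For each independent transfection, calculate detached/counted, then subtract control from FAK three times: all cells against all, positives against positives, and negatives against negatives. Lead with the overall difference.

Evidence that FAK affects neighbors is mostly qualitative, and negatives may have lost the plasmid. Check by mixing labeled, never-transfected cells into both conditions and scoring them.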